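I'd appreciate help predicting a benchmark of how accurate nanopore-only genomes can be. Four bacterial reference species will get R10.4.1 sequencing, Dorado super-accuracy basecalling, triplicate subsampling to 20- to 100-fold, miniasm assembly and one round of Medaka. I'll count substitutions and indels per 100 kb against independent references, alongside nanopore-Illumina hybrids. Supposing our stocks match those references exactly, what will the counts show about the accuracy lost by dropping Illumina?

Let's start with what Medaka expects. It was developed to correct drafts that already have a consensus, such as Flye output or Racon-polished assemblies. It relies on reads aligning cleanly to a nearly correct sequence. Miniasm has no consensus step and simply joins pieces of raw reads, so our draft inherits their error rate, roughly 1%, or 1,000 errors per 100 kb, whatever the depth.

Is one round enough from there? Good R10.4.1 assemblies can reach roughly one error per 100 kb or fewer, so we would need about 99.9% correction in a single pass. Even 99% would leave ten. Medaka should fix most errors, but poor read segments, larger indels and joins distort the alignments it works from, and some will need realignment and further correction. The true gap between platforms is so small that these leftovers could easily exceed it.

Would the hybrids share the handicap? If we build them from Illumina contigs, they largely bypass it, and if we polish this draft with Illumina, they get extra correction. Either way, we credit Illumina with fixing errors that nanopore reads could have fixed.

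So we should expect nanopore-only counts clearly above the hybrids, particularly for indels, improving with depth but overstating the accuracy lost by dropping Illumina. To measure what is achievable, we should use Flye before Medaka, or add Racon rounds after miniasm until the counts plateau. The remaining gap will probably be small at high depth, concentrated in long homopolymers and methylated motifs.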